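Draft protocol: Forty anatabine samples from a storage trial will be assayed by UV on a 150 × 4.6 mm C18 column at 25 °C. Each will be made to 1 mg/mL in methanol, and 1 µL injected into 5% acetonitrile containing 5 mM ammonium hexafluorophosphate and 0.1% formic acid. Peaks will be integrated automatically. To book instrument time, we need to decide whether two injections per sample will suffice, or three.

Comments: The number of replicates depends on how well an injection repeats, and this method asks a thin supply of counterion to retain a polar base delivered in a mismatched solvent. Under such conditions, for reasons not yet understood, the same vial can yield a different peak profile each time, even at a volume that ordinary guidelines allow.

With 5 mM hexafluorophosphate, nicotine can behave this way after 1 µL of methanol, less than 0.1% of the void volume. Whether anatabine follows it needs testing. If so, the software may split off a shoulder in one run and include it in the next, suggesting degradation where there is none. A third injection wouldn't cure that. Since extra salt also lengthens retention, settle the method before booking.

1. Overlay six injections of the most concentrated sample as drafted, examining shoulders, widths and tailing alongside areas.
2. If shapes vary, inject an equal load in mobile phase. Then vary volume at constant mass, to distinguish a solvent effect from overload.
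3. For a solvent effect, use 20 mM salt in the aqueous component and dissolve samples in mobile phase. If neither change is possible, try 0.5 µL.
4. Repeat the six injections under the final conditions. Once their shapes match, use their area scatter to choose the replicate number, and their run time to make the booking.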